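An expectation learned from one kind of sample makes other kinds seem more like it than they are.

When a bird virus is sequenced, a strain adapted to cell culture yields plenty of viral reads, possibly because it grows to higher levels. Field isolates prepared identically yield mostly host material, so a run budgeted on the adapted strain leaves them short.

Likewise, a warming chamber that brings a common mouse strain to fever temperature overheats the C58/J strain, possibly because those mice are hyperactive. In both cases, the procedure is unchanged, but its calibration belongs to different subjects.

Exercise.

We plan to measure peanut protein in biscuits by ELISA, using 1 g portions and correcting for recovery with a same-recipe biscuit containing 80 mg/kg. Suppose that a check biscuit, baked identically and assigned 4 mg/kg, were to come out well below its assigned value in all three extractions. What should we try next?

Solution. The correction comes from material twenty times richer than the material being judged, and will credit the poorer one with the richer one's performance. Our 80 mg/kg biscuit is the adapted virus or the familiar mouse. If it gives up its protein to the assay more readily, every trace result will be low, and unsafe lots could be released. More replicates would only repeat the error.

This happens with egg in cookies, where recovery can drop from roughly 80% at high levels to 35–40% at 3–6 mg/kg ovalbumin, halving corrected results. The cause is unknown, and for peanut it remains a suspicion.

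Test it by mixing a diluted peanut premix into dough to give 0, 2, 4, 8 and 20 mg/kg after baking. Extract these repeatedly beside the rich biscuit and compare recoveries. If they differ, read samples by interpolation between the low references, which should bring the independent check biscuit back to about 4 mg/kg.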